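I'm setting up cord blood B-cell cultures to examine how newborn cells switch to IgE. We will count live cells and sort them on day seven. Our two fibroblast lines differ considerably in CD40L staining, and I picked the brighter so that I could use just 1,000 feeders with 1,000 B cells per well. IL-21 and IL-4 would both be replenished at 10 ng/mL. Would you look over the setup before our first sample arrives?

For a day-seven sort, I would choose the dimmer line and plate more of it. A few bright feeders are not equivalent to many dim ones. Alongside IL-21, the IL-4 needed for switching can reduce B-cell survival and expansion, and high CD40L per feeder increases that penalty.

Put roughly 4,000 dim feeders under each 1,000 B cells in a 96-well plate, keeping IL-21 at 10 ng/mL. Try IL-4 at 0, 0.1, 1 and 10 ng/mL, added on day zero only. Later feeds should contain IL-21 as their sole cytokine. The zero wells will reveal what switching costs you in cells.

Run that series on the bright line too, at matching density, with randomised replicates from several cords. These expectations come from a narrow range of feeders and may not transfer to newborn cells.

At harvest, record viability, absolute live counts and IgE-switched counts. Compare the lines within each dose, then adopt the smallest dose that gives enough switched cells to sort. Further IL-4 generally buys IgE at the expense of yield.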